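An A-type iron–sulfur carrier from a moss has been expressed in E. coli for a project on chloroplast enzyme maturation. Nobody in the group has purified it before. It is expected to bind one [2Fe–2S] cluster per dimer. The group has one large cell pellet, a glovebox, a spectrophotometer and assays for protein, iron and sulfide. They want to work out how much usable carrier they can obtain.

Start with what the assays count. Each loaded dimer contributes two irons and two sulfides, so full loading gives one of each per monomer. The scarcer component sets the limit:

Occupancy ≈ min(iron per monomer, sulfide per monomer).

Precipitated protein is unusable, and two monomers share each cluster, so:

Cluster yield = moles of soluble monomer × occupancy / 2.

Excluding oxygen need not maximize this product. Mouse ISCA2 purifies well anaerobically, but His-tagged mouse ISCA1 can precipitate that way while remaining soluble and almost fully loaded in air. Experience varies between laboratories, so test the moss protein by purifying half the pellet in each atmosphere with identical buffers.

Neither equation contains the cluster's type or binding site, and air can alter either while leaving iron bound. UV-visible spectra must therefore come first. Different spectra make anaerobic purification the default. Matching spectra let the larger yield decide. If only air succeeds, identify the cluster independently, for instance by Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cells.

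This settles purification alone. Transfer assays remain anaerobic.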